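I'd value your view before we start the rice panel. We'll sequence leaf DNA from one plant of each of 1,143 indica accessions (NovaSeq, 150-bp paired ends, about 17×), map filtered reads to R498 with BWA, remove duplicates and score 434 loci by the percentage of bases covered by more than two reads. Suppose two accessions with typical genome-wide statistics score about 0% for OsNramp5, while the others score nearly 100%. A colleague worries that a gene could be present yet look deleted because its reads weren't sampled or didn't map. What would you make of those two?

Your colleague's two possibilities can both be sized up. At 17×, random sampling leaves a given base with two or fewer reads roughly seven times in a million. OsNramp5 spans several kilobases, so you would expect several hundred reads across it. Real coverage is less even than that calculation assumes, but even a fivefold local drop would leave most bases above your threshold. GC bias can cause short gaps, but is very unlikely to erase a whole gene in two otherwise typical libraries.

Mapping failure would need the entire gene to be highly divergent, or so similar to another copy that its reads were discarded as ambiguous. BWA tolerates differences of several percent, whereas indica alleles usually differ from R498 by roughly 1% or less. Even an unusual haplotype should retain coverage over conserved exons. The other Nramp genes are too different to absorb all the reads, and nearly complete coverage in the other 1,141 accessions shows that the locus maps well.

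I would read those two as real homozygous deletions of OsNramp5 in the plants sampled, since a heterozygote would still have about 8× depth and score nearly 100%. Go ahead as planned. To define the deletions, look at how far each gap extends and find split reads or widely spaced pairs joining its edges, then confirm with junction PCR. That will also show whether neighbouring genes are lost and whether both share one allele. As you sampled one plant each, genotype a few more before describing either accession as fixed for it.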